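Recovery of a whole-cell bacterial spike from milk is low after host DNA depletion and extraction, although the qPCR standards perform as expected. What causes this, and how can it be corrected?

The likeliest cause is that spike cells are lost or damaged before extraction. Frozen, heat-killed or stressed cells become permeable, so the depletion nuclease destroys their DNA, and host lysis reagents can also damage healthy Gram-negatives. Use a fresh, washed, plate-counted culture, reduce detergent strength or exposure, and inactivate and wash out the nuclease before bacterial lysis.

Next is the milk itself. Cream carries cells away, while casein forms a bulky pellet that hinders enzymes and clogs columns. For raw cow's milk, add EDTA at pH 8 to 30 mM before the first spin, since keeping casein from pelleting gives more signal than briefly treating it afterward. Spin at about 13,000 g for 20 minutes, and recover cells from the cream with a warm PBS wash and another spin. Disperse any remaining casein with roughly 50 to 100 mM EDTA at pH 8. Wash twice after either treatment, since EDTA inhibits the nuclease.

Incomplete lysis is also common with Gram-positive spikes. Use 20 mg/mL lysozyme for 30 to 60 minutes at 37 °C, followed by beating with 0.1 mm beads. Finally, clean standards do not rule out inhibition in milk extracts. A tenfold dilution should add about 3.3 cycles, and a clearly smaller shift calls for dilution or another cleanup.

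Run that dilution first. Then spike milk and buffer, process each with and without depletion, and plate the discarded fractions. Loss only with depletion points to cell damage, wash losses or nuclease carryover. Loss only in milk points to the matrix, and poor recovery throughout suggests lysis or column binding.

If depletion remains costly, omit it for targeted qPCR, which usually tolerates host DNA well.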